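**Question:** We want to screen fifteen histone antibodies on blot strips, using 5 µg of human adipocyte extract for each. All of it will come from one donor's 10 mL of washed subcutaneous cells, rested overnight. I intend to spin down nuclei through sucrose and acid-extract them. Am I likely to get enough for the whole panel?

**Best answer:** People will warn you about donor variation, but every strip gets the same extract.

I'd look instead at your purifying twice for a readout that is already selective. Each round consumes material, and extra purity is worthless if too little remains to do the measurements.

You need 75 µg. Passing through adipocyte nuclei may leave you only 25–70 µg, so some antibodies would go untested, or look weak on underloaded strips. The shortfall is unexplained, and documented for just one nuclear protocol.

Bypass the nuclei and you can expect 80–140 µg at about 60–70% histone, which is fine for blots. Homogenize the intact, drained cells in 0.33 M sulfuric acid, trying an equal volume. Float the oil at 250 × g for 10 minutes and discard it, then stir the pellet back into the liquid. After 2 hours of rotation at 4°C, spin cold at 100,000 × g for an hour and precipitate your histones from the supernatant with 25% trichloroacetic acid.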